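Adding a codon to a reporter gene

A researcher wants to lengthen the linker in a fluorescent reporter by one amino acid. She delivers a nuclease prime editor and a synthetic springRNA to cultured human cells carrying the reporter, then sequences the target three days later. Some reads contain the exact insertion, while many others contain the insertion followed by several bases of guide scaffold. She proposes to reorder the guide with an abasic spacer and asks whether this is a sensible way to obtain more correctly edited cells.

Her proposal is sound. The extra bases appear when reverse transcriptase runs past the insert template and into the scaffold. An abasic spacer stops the enzyme at that boundary.

Whether this produces more exact alleles depends on the host. In injected zebrafish embryos, the spacer reduces scaffold copying without a detectable gain in exact insertions, and a pegRNA with a short homology arm is the way to get more. This reporter, however, is in cultured human cells, where the spacer does benefit exact insertion. She has no reason to abandon her design on account of its behaviour in fish.

She should place the spacer between the scaffold and the insert template, leaving the targeting sequence and primer-binding site unchanged. She should then deliver the old and new guides to replicate wells under the same conditions and harvest them together. For each well, the number of exact reads divided by the total number of reads gives the yield and shows how large the benefit is at her target. She can then isolate clones from the better condition and confirm them by sequencing.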